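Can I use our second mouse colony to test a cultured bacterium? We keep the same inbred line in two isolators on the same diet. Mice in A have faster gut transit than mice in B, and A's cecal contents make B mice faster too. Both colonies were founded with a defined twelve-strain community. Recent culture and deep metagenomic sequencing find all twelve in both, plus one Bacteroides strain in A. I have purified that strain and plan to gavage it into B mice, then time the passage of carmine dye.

The detail that matters is that B already carries every member of A's community except your candidate. That makes B the right recipient.

Testing isolates in an unaffected colony becomes unreliable when the colonies differ in many organisms. Whole contents then deliver both the driver and any partners it needs, while the pure culture arrives without them. In that setting, you would abolish the trait in affected mice with an antibiotic and add isolates back. Here every possible bacterial partner is already resident, and an antibiotic would only disturb a well-matched background. Proceed as you planned.

1. Assign age- and sex-matched B mice to the isolate, saline, or whole A contents. Use several cages per treatment, and house the treatments separately under gnotobiotic conditions so that the strain cannot spread.

2. Include saline-dosed A mice to show the full transit difference during this run.

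3. Check the culture's purity, pellet it, and resuspend it in saline with minimal exposure to air. Gavage all groups with the same volume on the same schedule.

4. Confirm by fecal qPCR or sequencing that the strain has established at about its abundance in A, that the twelve residents remain, and that the saline-dosed B mice are still free of it.

5. Wait as long as the cecal transfer needed to take effect. Then measure dye transit at a consistent time of day, blind to treatment.

6. Compare isolate-dosed with saline-dosed B mice, accounting for cage, and repeat the experiment independently.

Faster transit would show that the strain produces the trait in this community. If it establishes well but does nothing while whole contents still work, missing bacterial partners are an unlikely explanation. Check instead whether your culture still matches the strain in A, or whether the contents carry something your survey could not detect.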